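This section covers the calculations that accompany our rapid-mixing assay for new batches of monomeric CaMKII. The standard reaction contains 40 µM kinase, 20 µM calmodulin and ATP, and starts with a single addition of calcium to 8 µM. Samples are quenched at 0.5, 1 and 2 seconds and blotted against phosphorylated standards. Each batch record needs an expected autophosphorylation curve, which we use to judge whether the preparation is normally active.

1. Simulate calcium loading over time. Taking four-calcium calmodulin from an equilibrium equation can inflate the expected signal around 100-fold or more, making good enzyme look dead. Scarce calcium seldom fills the fast N-lobe and slow C-lobe simultaneously.
2. Write rate equations for all nine lobe occupancies, each on and off kinase. Calmodulin usually binds first and finishes loading later. Omitting that route lowers output, though only about three- to fourfold.
3. Hold total calcium at 8 µM, because binding drains the free pool.
4. Make each loading step strengthen kinase binding as much as kinase strengthens that step, as thermodynamics requires. Fit dissociation curves to assign the rates.
5. Let calmodulin-bearing subunits pair and react at about 1 per second when fully loaded, or 0.05 to 0.1 per second with one lobe filled, since partial loading supports some activity.
6. Plot free calcium and all states. More than 2 µM fully loaded calmodulin reveals a bookkeeping error.
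7. Run a trusted batch alongside before rejecting anything, because these error estimates have not been confirmed at the bench.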